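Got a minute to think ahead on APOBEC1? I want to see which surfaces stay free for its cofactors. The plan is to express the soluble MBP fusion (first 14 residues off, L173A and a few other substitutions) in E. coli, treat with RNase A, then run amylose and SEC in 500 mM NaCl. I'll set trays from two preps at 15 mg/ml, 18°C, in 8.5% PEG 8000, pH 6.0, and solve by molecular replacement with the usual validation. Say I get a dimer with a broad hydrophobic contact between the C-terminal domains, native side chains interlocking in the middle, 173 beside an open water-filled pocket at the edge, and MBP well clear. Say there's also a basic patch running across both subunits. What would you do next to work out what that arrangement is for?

I'd first ask whether L173A could have created the contact. Leucine adds roughly 75 Å³, or two to three waters' worth, which an open edge pocket should accommodate. With native side chains forming the core and MBP clear, an engineered dimer is unlikely.

Concentration matters more for the follow-up. At roughly 67 kDa, your fusion is about 220 µM in the stock, against probably micromolar or less in cells. A broad hydrophobic interface should survive dilution, but weakened mutants could still look dimeric when concentrated. Likewise, 500 mM NaCl roughly halves the physiological screening length and could hide RNA binding.

I'd take this as a real dimer and test whether it builds a shared RNA-binding surface. Make separate mutants that disrupt the hydrophobic core or neutralise the basic patch, checking folding and SEC-MALS mass at low micromolar concentration. Near 150 mM salt, with RNase A removed, compare RNA binding, A1CF or RBM47 binding, and initial APOB editing rates. If both classes lose RNA binding while patch mutants stay dimeric, that supports a composite site. Then map cofactor contacts by hydrogen-deuterium exchange with and without RNA, and confirm the key mutations in full-length, Leu173 protein in cells.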